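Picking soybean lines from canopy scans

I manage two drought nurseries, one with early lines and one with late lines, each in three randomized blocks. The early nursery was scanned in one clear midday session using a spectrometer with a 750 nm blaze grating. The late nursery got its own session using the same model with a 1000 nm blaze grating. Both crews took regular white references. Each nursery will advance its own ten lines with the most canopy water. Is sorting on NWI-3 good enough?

Sorting within each nursery is fine once you account for blocks.

Different gratings matter when a value from one spectrometer is judged against a value from another. They can leave an offset in 970 nm indices that the white panel does not remove, and you would then need both devices over the same canopies to establish a common scale. That would apply to a pooled ranking or to asking which nursery was drier.

In your case, each nursery advances its own ten. Every line competes only with lines read by the same device in the same session. Adding a constant to all of them, or rescaling them with a positive slope, would leave their order untouched, so cross-calibration could not change your picks.

Calculate (R970 − R880)/(R970 + R880) for each plot. Fit line and block effects separately for each nursery, sort the adjusted line means, and take the ten most negative. Look at the standard errors near the cutoff, since tenth and eleventh place may be effectively tied.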